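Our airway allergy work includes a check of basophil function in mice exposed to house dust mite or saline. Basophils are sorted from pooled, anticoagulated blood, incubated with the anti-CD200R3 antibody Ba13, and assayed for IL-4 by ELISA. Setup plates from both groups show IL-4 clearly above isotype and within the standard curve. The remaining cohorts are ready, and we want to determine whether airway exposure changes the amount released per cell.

**Continue with Ba13 for this assay.** Concern about this antibody applies to unsorted enzymatic digests of mouse lung. In that material, 1 µg/mL may induce no cytokine release, and the better starting point is anti-FcεRIα (MAR-1) at 1 µg/mL for 3 hours. Our cells come from blood without tissue digestion, and they already respond to Ba13, so no substitution is needed.

1. **Process both groups together.** Collect and pool blood in the same way on the same day, so that handling differences do not resemble an exposure effect.

2. **Sort with the established panel.** Keep staining and sorting times alike, because handling can affect later responses.

3. **Plate equal numbers of live basophils.** Use equal volumes too, so that concentrations can be compared directly.

4. **Assign Ba13, isotype and unstimulated wells to every pool.** Exposure may alter spontaneous secretion, so each pool needs its own baseline.

5. **Keep the dose and incubation time from the setup plates.** Those conditions already give a measurable response in these cells.

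6. **Spin the plate and assay the supernatants.** Spinning keeps cells out of the samples. Put both groups on each ELISA plate to balance plate variation, and dilute any sample above the top standard.

7. **Calculate induced release per cell.** Subtract isotype IL-4 from Ba13 IL-4 in pg/mL, multiply by the culture volume in mL, and divide by the number of basophils plated. Report basal values too, since subtraction hides them.

8. **Compare independent pools.** Average replicate wells first, because they reflect only technical variation. Report the group difference with a confidence interval, as a finding about circulating basophils.

If the project later extends to lung tissue, test the two antibodies side by side before choosing. Reports of the lung problem are limited and inconsistent across laboratories.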